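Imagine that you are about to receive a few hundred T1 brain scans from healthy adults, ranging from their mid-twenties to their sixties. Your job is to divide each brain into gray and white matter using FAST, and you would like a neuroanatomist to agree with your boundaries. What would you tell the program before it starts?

Many of you would hand it the MNI priors. Do that, and you will agree with the neuroanatomist less than if you had given it no priors at all. Could you wash the error out by averaging those results into new priors? Only partly, because some of it comes through into the next segmentation. If poor registration of the MNI maps is to blame, better alignment might help, but you can avoid the penalty without settling that.

So begin with no priors. Segment every extracted, bias-corrected brain and save the partial volume maps. Put people into five- or ten-year age groups; either will do. Build each group a template by registering and averaging repeatedly, warp the maps onto it, and average each tissue.

Now register those averages back to each person and segment again. Capital `-A` supplies the priors, small `-a` supplies the transform, and `-P` keeps them working in the final classification, which is where age matching pays off.

Against your first pass, you gain on gray matter, with no clear gain on white. You need both tissues, so build the priors and leave them switched on.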